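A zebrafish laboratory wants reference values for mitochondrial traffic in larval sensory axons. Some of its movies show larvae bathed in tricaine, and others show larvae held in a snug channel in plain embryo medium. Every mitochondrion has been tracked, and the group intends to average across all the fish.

Suppose an axon holds N mitochondria, of which M exceed a fixed movement threshold. Its moving fraction is f = M/N, whereas speed v describes only the movers. The two can therefore change independently.

Let the drug multiply f by d, and the channel multiply it by c. Assuming no interaction, the three possible preparations give:

- The channel alone yields fc.
- The drug alone yields fd.
- Both together yield fcd.

A pooled average thus depends on how many fish received each preparation. Dividing the existing groups gives d/c, which confounds drug with mounting. Adding the combined group solves this, since **d = combined / channel alone**.

Film all three with matched age, region, duration, and channel fit. Compare per-fish values by analysis of variance with corrected pairwise tests, then repeat for speed in each direction.

Each measure needs its own factor. In worm touch neurons, limited evidence puts the factors for 3 mM levamisole near two for fraction but three quarters for anterograde speed. Tricaine's must be measured. Meanwhile, base reference values on undrugged fish.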